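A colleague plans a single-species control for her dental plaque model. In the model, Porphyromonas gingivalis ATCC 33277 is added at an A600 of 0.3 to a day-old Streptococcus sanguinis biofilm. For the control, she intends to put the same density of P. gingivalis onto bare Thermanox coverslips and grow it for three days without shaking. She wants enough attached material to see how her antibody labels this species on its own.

The seeding density needs another look. P. gingivalis added at 0.3 is retained as a small minority in an established streptococcal biofilm, but that does not show that it will build a biofilm by itself. When this strain grows alone on Thermanox, heavier seeding can reduce or even prevent biofilm formation, which could leave her little to label. The density at which that begins isn't established, so 0.3 is not a known failure point.

She should start the control at a final A600 of 0.01, which gives a clearly stainable biofilm in three days despite daily feeding. The procedure is to wash a 48-hour culture once in PBS, dilute it into pre-reduced brain heart infusion with hemin and menadione, and incubate anaerobically for 72 hours. About three-quarters of the medium is replaced daily, and the coverslips get one gentle PBS rinse before use.

If she also keeps a matched set at 0.3 and finds it sparse, she should compare both densities by crystal violet staining before adding cells, using one culture, identically handled replicates and a medium-only blank. The coverslips for antibody labeling should go in at 0.01.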